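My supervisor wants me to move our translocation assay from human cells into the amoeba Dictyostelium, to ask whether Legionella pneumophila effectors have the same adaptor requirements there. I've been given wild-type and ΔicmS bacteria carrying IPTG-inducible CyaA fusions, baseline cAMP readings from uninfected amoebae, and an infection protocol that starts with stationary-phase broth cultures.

Above all, I must harvest in late exponential phase, after about 2.5 hours of IPTG begun in early exponential phase. Dot/Icm is already active then. Any later, the mutant starts degrading its coupling protein DotL, depressing even adaptor-independent export, so two equally stationary cultures would still mislead me. That loss happens in the broth, whichever host comes next. I'll blot for DotL to confirm the window and check that both strains deliver the independent effector RalF equally into amoebae. If RalF falls despite matched expression, I'll collect sooner.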